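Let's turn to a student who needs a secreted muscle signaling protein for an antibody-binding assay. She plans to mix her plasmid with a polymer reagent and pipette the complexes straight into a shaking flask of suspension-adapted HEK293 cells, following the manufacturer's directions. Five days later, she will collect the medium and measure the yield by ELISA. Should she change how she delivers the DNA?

Ask what the cells have to do afterward. When myoblasts must fuse into myotubes, polymer transfection in suspension can impair differentiation and leave little expression, so we start with an attached, nearly confluent layer and keep it well covered.

Her protein comes from muscle, but her cells are HEK293 cells adapted to life in suspension. They make the product without attaching or fusing, and transfecting them in the flask is standard practice. She should follow the manufacturer's directions and collect the medium as planned.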